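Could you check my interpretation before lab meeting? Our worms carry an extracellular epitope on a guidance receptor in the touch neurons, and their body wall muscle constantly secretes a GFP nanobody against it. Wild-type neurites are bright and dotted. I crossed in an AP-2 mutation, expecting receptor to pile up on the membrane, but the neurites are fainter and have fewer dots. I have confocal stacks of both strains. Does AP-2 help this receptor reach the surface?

Suspect reduced uptake first. Nanobody rides inward with the receptor and can accumulate despite acidity and degradation, so blocking endocytosis can dim a neuron without lowering its surface receptor.

Start with your wild-type stacks. Subtract background and compare summed punctate fluorescence with summed diffuse fluorescence. Check the dots against RAB-7 and AP-2 to help distinguish endosomes from surface clusters. Then measure total intensity and dots per micron in both strains. If endosomes supply most wild-type signal, expect both to fall in the mutant. Test delivery separately with a directly tagged endogenous receptor.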